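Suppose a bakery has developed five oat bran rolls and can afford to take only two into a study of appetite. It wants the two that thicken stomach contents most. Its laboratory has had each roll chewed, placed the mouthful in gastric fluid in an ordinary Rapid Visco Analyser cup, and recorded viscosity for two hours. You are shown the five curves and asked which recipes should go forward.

Before choosing, ask whether those mouthfuls ever mixed. Chewed bread clings together, and a paddle can push it around a smooth cup whole, so the ranking may mislead you. Repeat the runs with the same paddle and three vertical wall baffles, 1 mm square and 50 mm long, set 120° apart. The gap shrinks to about 1 mm, and the lump now meets edges that tear it. Look inside to confirm this. Short spikes, probably from snagged pieces, give you a qualitative picture of breakdown. Then choose your rolls by their final baselines.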